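Thimerosal stays in the liquid when a vaccine is spun down, so it reaches the antibody plate used to measure potency. There it lowers the signal, possibly by damaging the assay's proteins, while a preservative-free standard escapes. My takeaway is that whatever survives preparation can weaken a detection reaction without the standard showing it.

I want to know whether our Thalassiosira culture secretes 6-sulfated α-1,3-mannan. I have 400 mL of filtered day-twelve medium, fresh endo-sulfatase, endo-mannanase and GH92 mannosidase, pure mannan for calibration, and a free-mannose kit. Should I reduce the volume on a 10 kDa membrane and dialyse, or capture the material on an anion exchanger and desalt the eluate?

My membrane would keep every large polymer, much as the spin leaves preservative in the vaccine sample. These enzymes can be completely inactive on such exudate, possibly because other sulfated glycans bind them, although the inhibitor is unidentified. In the competitive vaccine assay, weak signal overstates potency. Mine would make a producer look empty. The remedy differs too, since a matched reference can't correct a signal of zero.

So I'll use the exchanger, starting with a 1.35 M NaCl wash and a 2.5 M elution, and locating the mannose-rich fraction by acid hydrolysis before desalting it. The three enzymes release mostly mannose-6-sulfate, so my kit also needs an exo-acting sulfatase to free the mannose. I'll subtract a heat-inactivated control. A negative from the membrane route could only be called inconclusive. I'll write "not detected" only if the purified fraction is negative and a mannan spike gives as much signal there as in buffer.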